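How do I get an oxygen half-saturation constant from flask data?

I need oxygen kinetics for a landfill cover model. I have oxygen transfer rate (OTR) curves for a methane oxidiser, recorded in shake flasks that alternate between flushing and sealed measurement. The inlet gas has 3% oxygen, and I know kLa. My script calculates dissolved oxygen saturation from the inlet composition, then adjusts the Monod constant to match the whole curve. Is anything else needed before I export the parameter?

First replace your fixed saturation value with one calculated from measured headspace oxygen: C*(t) = solubility coefficient × oxygen partial pressure(t). Then refit using OTR = kLa × (C*(t) − C), where C is dissolved oxygen.

At 3%, expect hours of gradual flattening where air would give a corner. Headspace oxygen sinks during sealed phases and as the culture respires faster, which probably explains some of that curvature. Your script would assign it all to the Monod constant, potentially inflating it. Oxygen affinity may contribute too, and the split is unsettled, so verify the constant with direct dissolved oxygen measurements.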